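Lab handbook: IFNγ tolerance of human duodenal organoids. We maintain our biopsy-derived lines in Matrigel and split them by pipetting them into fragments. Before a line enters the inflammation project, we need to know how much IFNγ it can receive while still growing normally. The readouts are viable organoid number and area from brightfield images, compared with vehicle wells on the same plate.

1. Seed all wells from one suspension, noting fragment numbers and disruption time, so that starting conditions are comparable.
2. **Let fragments recover without cytokine.** Freshly torn tissue can be lost at an otherwise tolerated IFNγ dose. Vehicle wells cannot correct this, because the loss requires injury and cytokine together.
3. Pilot the delay. Mouse small-intestinal fragments are harmed by 0.25 ng/mL immediately but tolerate it after 90 minutes. That timing rests on limited evidence and may differ in human lines, so compare immediate and 24-hour dosing, each with vehicle.
4. Divide viable organoids by fragments seeded. Loss confined to immediate dosing indicates injury-dependent toxicity. If delayed wells also suffer, wait longer or reduce the dose, since 5 ng/mL can harm even recovered human colon organoids.
5. Use the chosen delay throughout, counting before dosing to obtain a baseline.
6. Refresh IFNγ after two days and remove it after four, because five days can deplete stem cells in mouse cultures. Four is only a working limit.
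7. Report number and area separately, since they mainly reflect survival and growth, respectively.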